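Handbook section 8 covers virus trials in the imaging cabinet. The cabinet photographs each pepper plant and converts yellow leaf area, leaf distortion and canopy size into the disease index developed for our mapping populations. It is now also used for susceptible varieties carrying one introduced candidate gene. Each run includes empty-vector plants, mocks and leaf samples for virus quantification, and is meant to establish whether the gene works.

1. Export the three traits separately and leave them uncombined. One gene can cut virus tenfold while an unchanged symptom keeps the index high.
2. Express each against same-line mocks to remove inherent growth differences.
3. Test each against empty-vector plants by Mann–Whitney, correcting for multiple comparisons. Demanding donor-like health would miss partial protection.
4. Divide control viral load by line load and see which traits follow, since evidence for such splits is narrow.
5. Accept resistance when independent lines repeatedly show less virus and at least one improved trait. Improvement alone may be tolerance.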